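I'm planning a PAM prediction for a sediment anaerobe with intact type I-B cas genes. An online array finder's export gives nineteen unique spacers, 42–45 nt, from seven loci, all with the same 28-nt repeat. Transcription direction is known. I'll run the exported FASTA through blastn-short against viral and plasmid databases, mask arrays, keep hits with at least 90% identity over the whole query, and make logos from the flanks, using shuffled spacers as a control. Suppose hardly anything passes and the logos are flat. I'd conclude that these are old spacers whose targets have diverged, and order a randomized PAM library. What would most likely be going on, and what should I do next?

Diverged targets and poor database coverage are both plausible for a sediment anaerobe, and nineteen spacers is a small sample. Yet a logo built from hardly any hits is uninformative whatever the cause. Known transcription direction makes strand confusion unlikely, while shuffled spacers measure chance matches without showing whether real targets could pass the filter.

That directs attention to the queries. Type I-B spacers are commonly in the mid to upper thirties in length, with repeats often around 30 or 37 nt. Spacers of 42 to 45 nt beside a 28-nt repeat look suspicious. Together they make a unit of 70 to 73 nt, which would also fit a 37-nt repeat with spacers of 33 to 36 nt. These arrays average fewer than three unique spacers each, giving the finder little evidence for boundaries, and a few variable repeat positions could make it stop early.

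Each exported spacer would then carry several bases of repeat. A perfect 35-nt target match within a 44-nt query gives only about 80% identity over the whole length, so even an undiverged target would fail. For any surviving hit, flanks measured from the false boundary could skip the PAM. One annotation error could therefore explain both observations.

Misplaced repeat boundaries are the most likely explanation, though the lengths alone do not prove it. Before ordering the library, stack the oriented repeats and spacers from all seven genomic loci and look for nearly conserved columns at either end of the supposed spacers. Reassign those bases to the repeat, rerun the search with trimmed spacers and fresh shuffles, and look for the PAM immediately 5′ of the protospacer on the strand matching the crRNA. If the spacer ends prove fully variable, or corrected queries still find too few targets, the randomized library becomes the sensible next step.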